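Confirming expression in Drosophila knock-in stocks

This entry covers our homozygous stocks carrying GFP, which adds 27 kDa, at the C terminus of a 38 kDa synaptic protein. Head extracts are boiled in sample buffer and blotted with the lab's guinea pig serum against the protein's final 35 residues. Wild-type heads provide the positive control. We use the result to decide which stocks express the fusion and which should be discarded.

1. Never discard a stock over a blank serum lane. A tag can eliminate epitopes that need the free terminus, and boiling cannot restore them.
2. Probe a duplicate blot with an antibody against a distant region, or anti-GFP. The wild-type control only proves that the serum binds native protein.
3. Look for a knock-in band near 65 kDa, the combined mass. If neither antibody shows it, record expression as unconfirmed.
4. If only the second antibody shows it, keep the stock. The serum misses the fusion, so reserve it for detecting untagged protein.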